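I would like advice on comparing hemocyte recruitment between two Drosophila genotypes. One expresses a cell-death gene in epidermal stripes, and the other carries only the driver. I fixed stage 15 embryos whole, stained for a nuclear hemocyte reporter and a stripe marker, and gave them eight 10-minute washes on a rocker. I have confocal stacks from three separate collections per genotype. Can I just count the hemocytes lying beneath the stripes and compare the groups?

Yes, you can. Washing becomes a concern when hemocytes sit on an exposed surface, as on a dissected imaginal disc. There, gentle washes can remove loose bystanders and reveal recruitment, while rough ones can remove the recruits too. Labs report mixed results even for discs, so anyone counting those should check with a wash series.

Your embryos were fixed whole. Their hemocytes are fixed in place beneath the epidermis, where moving buffer cannot carry them off. The eight washes remove unbound antibody, and you can analyze the stacks in the ordinary way.

1. Code the filenames so that the scorer does not know the genotype.

2. Confirm stage and orientation by morphology, because hemocyte distribution changes as the cells migrate. Exclude torn or badly stained embryos by the same rules in both groups.

3. Define the counting region before looking at the hemocyte channel. Use the same segments and the same depth below the epidermis. Rely on anatomical landmarks if cell death has narrowed the stripes.

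4. Step through each stack and count every labeled nucleus once. Use one rule for nuclei on the boundary, and take care not to score engulfed debris.

5. Record the volume of the region, and count a matched region away from the stripes. This helps distinguish local accumulation from a general rise in hemocyte number.

6. Plot one value per embryo, marked by collection, and see whether the direction of any difference repeats across collections.

7. Compare genotypes with a count model, such as negative binomial regression, accounting for collection and for any difference in sampled volume. Stripes from one embryo are not independent replicates.

8. Report the ratio between genotypes with its confidence interval, along with the stage, region and staining protocol.

A reproducible excess beneath the dying stripes would support recruitment.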